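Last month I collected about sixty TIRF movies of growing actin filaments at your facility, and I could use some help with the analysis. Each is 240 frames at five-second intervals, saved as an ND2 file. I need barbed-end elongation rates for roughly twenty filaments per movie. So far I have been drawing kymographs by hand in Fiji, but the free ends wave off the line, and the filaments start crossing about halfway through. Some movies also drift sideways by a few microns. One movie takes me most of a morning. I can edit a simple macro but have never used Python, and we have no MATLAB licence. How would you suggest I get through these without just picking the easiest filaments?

I'd stay in Fiji, correct the drift in batch, and measure randomly chosen filaments with the free JFilament plugin, which fits curves that follow waving ends.

- Use a macro to open each ND2 with Bio-Formats, register it and save a TIFF. Fast4DReg or Correct 3D Drift should work. Check that the pixel size and five-second interval survive.
- Choose filaments before watching them grow. Mark all candidates in an early frame, shuffle their numbers and take the first twenty.
- Measure a fixed early window, such as frames 20 to 100, before crossings become common. That gives nearly seven minutes of growth, usually plenty.
- Set exclusion rules beforehand and log each rejection. If a filament crosses another, keep the track up to that point.
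- Fit length against time, using about 370 subunits per micron. Pointed-end growth is usually small, but measure from a fixed speckle or attachment point if you need strictly barbed-end rates.

Try this first on a movie you have already measured. If JFilament needs constant correction, trace each filament with the segmented line tool in six to eight evenly spaced frames instead, which may well be quicker. Hide the condition names while measuring, and treat independent reactions as your replicates.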